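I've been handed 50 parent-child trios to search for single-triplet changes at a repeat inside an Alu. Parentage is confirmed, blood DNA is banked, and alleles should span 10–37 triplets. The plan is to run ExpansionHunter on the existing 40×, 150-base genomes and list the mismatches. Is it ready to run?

Misassigned fathers would be the obvious worry, but parentage is confirmed. What bothers me is how little room the longest targets leave within a read. When evidence has to cover something from end to end, longer things get less of it. Here 37 triplets occupy 111 bases, and the remainder must anchor in repetitive sequence.

This probably explains why short-read calls at such a repeat can conflict with long-read amplicons in most people carrying longer normal alleles. I can't assume a direction for ExpansionHunter's errors, but either direction could invent a mutation or conceal one.

I'll therefore sequence long-range amplicons from all 150 people, including trios that seem consistent, at about 3,000 nanopore reads across the repeat each. The genomes will supply SNP haplotypes for following transmission. Depth won't remove a basecalling offset, so parents and children get the same model and repeat boundaries. Before trusting any one-triplet difference, I'll check a subset by capillary sizing.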